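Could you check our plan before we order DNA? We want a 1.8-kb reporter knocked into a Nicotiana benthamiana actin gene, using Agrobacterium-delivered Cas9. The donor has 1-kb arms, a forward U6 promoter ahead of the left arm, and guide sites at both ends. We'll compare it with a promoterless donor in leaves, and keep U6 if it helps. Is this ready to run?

Not quite, because you're judging a component from a single arrangement. When a part's effect depends on where it sits, a poor site makes it look useless.

Donor promoters can behave this way, for unknown reasons. U6 at the left end can give nothing, while U6 at the right end, facing back, raises knock-in about fourfold. You could end up choosing the plain donor, which may yield no stable lines.

Add a third construct with U6 outside the right arm, antisense to the insert and within the releasing guide sites. The evidence for that end comes from one locus, so keep your left-end version too. Infiltrate all three with identical Cas9 and guides, using an intron-containing, in-frame reporter. After two days, divide each signal by the promoterless one, and advance the best donor over at least three independent experiments.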